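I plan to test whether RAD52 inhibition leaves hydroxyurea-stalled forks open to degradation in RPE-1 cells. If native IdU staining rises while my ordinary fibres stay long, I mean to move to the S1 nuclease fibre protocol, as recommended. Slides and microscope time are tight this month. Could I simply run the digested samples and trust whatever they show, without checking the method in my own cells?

No, I need my own comparison. In hydroxyurea-stalled, RAD52-inhibited MRC5SV40 fibroblasts, the S1 protocol reveals MRE11-dependent shortening that ordinary fibres miss, but RPE-1 may differ. The protocol also adds detergent, warm acidic buffer, scraping and pelleting, so digested samples alone can't separate enzyme from handling.

I'll split control and inhibited cultures three ways: direct spreading, buffer-only mock digestion and S1 digestion (20 U/mL, 30 minutes, 37°C). Shortening against controls only with S1 means overlooked single-stranded DNA. Shortening that first appears in the mock points to handling. I'm booking microscope time for all six samples.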